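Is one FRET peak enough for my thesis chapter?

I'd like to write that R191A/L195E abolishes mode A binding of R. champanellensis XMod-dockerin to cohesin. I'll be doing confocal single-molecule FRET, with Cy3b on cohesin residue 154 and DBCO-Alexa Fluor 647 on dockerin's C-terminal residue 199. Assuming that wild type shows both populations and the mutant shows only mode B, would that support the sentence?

Best answer: No. That acceptor label disfavors mode A in this mutant, although labeled wild type keeps both peaks. In dye-free pulling, mode A remains the mutant's majority.

Measure labeled and unlabeled mutant by atomic force microscopy, matching your intended buffer and binding time. Use site-specific tethers, pull at 400 nm/s, and keep traces where a ddFLN4 marker unfolds on each partner. Score high-force ruptures, plus low-force ones after XMod unfolding, as mode A. Write "abolishes" only if the unlabeled mutant lacks those events and wild type shows them.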